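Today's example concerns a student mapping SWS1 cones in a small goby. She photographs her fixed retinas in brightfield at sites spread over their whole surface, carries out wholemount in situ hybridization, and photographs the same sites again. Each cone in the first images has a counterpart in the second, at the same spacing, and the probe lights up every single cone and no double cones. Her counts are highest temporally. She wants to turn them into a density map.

Can she use the labelled cells? Let us recall when that goes wrong. Hybridization is hard on tissue and appears capable of removing photoreceptors, as well as leaving poorly labelled patches. When that happens, densities fall and peaks can wander. For an opsin that fills a recognizable cone type, we would then let the probe establish identity and do the counting in an unhybridized retina.

Now consider her photographs. The cones present before processing are still there afterwards, all across the retina. Their spacing is unchanged, so shrinkage is not disguising anything, and every single cone carries label. Counting by fluorescence and counting by shape would give her the same number. She should go ahead with the labelled retinas.

First, she traces each outline and marks its orientation, so that temporal means the same thing in every animal.

Second, she sets up an optical fractionator with about 200 systematic random sites. At each one she counts labelled cells inside the frame or touching its inclusion edges, and leaves out those touching its exclusion edges. She aims for a coefficient of error below 0.1.

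Third, she samples the temporal high-density area on a finer grid, because a coarse grid can step over a narrow summit.

Fourth, she divides each count by the frame area in square millimetres. A frame 50 micrometres on a side has an area of 0.0025 square millimetres, so she would multiply its count by 400. Each labelled single cone is one SWS1 cell, and no further conversion is needed.

Fifth, she smooths the values with a Gaussian kernel matched to the grid spacing and reads the height and position of the peak.

Last, she compares animals, as anyone would before describing a species. If the temporal peak recurs, she reports it as a feature of this goby's retina, with the densities as measured.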